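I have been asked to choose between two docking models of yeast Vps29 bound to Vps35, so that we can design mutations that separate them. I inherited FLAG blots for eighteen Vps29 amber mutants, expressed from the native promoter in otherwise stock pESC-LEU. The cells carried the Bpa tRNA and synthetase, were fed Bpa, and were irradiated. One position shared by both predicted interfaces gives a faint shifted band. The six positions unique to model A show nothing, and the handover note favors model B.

Rejecting model A means trusting six blank lanes, and those mean little unless the protein contained Bpa. The vector gives me reason to doubt that. Its LEU2 fragment includes a tRNA3-Leu gene reported to greatly reduce Bpa incorporation, so real contacts could be invisible. The mechanism is unsettled, but if that tRNA misreads amber codons, even a strong FLAG band could be protein that cannot cross-link.

I will fix the parent plasmid before judging either model.

1. I will locate the tRNA gene in the sequence, since the map may omit it. It starts 463 nucleotides before the LEU2 start codon.
2. I will check that HpaI and SfoI cut nowhere else, including my insert, then remove the segment between them and religate the purified, blunt-ended backbone. If the sites are unsuitable, I will delete the gene by inverse PCR, sparing the LEU2 promoter.
3. I will sequence the junction and confirm growth without leucine.
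4. I will verify that Vps29 has its own promoter and a C-terminal triple FLAG tag ending in a non-amber stop. Then I will remake a few single amber mutants, keeping the parent as a control.
5. I will compare full-length protein with and without 0.5 mM Bpa. Substantial signal without it would indicate readthrough.
6. I will irradiate cells carrying a known contact mutant at 365 nm, using about 54 kJ per square meter over 15 minutes on ice. Its shift must require both Bpa and light before I rebuild the rest.

The evidence for interference is only qualitative, so I will also run the faintly positive mutant on both backbones to see how much it matters here.

Then I can compare the models, weighting positive sites most because Bpa reaches only about 3 angstroms. Until then, both remain open and the mutation design waits.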